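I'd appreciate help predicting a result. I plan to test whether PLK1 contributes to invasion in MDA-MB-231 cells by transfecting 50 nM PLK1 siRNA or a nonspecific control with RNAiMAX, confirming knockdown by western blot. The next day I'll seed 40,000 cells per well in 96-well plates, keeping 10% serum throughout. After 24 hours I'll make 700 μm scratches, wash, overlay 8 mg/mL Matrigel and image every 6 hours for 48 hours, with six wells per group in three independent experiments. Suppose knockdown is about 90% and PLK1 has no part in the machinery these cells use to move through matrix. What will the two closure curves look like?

The detail that matters most is that PLK1 is essential for mitosis. Dividing cells that lose 90% of it typically arrest in prometaphase, round up and then largely die by apoptosis. PLK1 siRNA is commonly used as a transfection control for exactly that reason.

For this to leave your curves alone, few cells could reach mitosis during the experiment. But MDA-MB-231 cells double roughly every 25 to 35 hours in 10% serum, and you will scratch about 48 hours after transfection and image until 96 hours. Much of the knockdown population will already be arrested or dying when you make the wound, and crowding will do little to protect this line. Seeding equal numbers a day earlier will not compensate. Rounded cells do not crawl and are easily washed away, while the controls keep dividing and feeding the wound edge.

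I would therefore expect the curves to separate clearly, even though PLK1 has no role in the invasion machinery. The controls should close steadily, although they may not finish a 700 μm gap through that much Matrigel. The knockdown curve should be shallower, probably within the first 12 to 24 hours, and then flatten as the monolayer thins. You may also see poor confluence and ragged wounds at time zero. The exact gap is hard to predict, but it should recur in all three experiments and look convincingly like impaired invasion.

To separate the two effects, hold both groups out of mitosis, for example with a thymidine block begun before the knockdown takes hold, and confirm comparable cell numbers and viability. Alternatively, apply a PLK1 inhibitor acutely and track individual living interphase cells in matrix over a few hours. With the present design, slower closure would be expected from arrest and cell loss alone, so it would not be evidence that PLK1 drives invasion.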